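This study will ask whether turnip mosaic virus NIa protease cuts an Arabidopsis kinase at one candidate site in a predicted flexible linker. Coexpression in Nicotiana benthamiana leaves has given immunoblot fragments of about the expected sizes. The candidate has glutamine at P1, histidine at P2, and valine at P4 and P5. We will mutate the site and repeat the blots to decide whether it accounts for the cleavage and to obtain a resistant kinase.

We will screen each mutant design before cloning. Across P8 to P3′, we will shift the cut by up to two residues each way and flag registers having valine at P4 and alanine, serine, glycine or threonine at P1′, regardless of P1.

The conventional P1 alanine mutant is flagged. Its new alanine could become P1′ for cleavage after the histidine, anchored by the original P5 valine. Relying on it alone could lead us to reject the correct site. Our primary construct will therefore carry alanine at both P2 and P1 and will itself be rescanned.

Wild-type, single and double constructs will share one isoform, carry tags at both ends, and be tested together with active and inactive protease. Resistance will mean that neither tag reveals protease-dependent fragments. Increased full-length signal will not count.

Fragments from the single mutant but none from the double will support the site assignment and be consistent with a shifted cut. That mechanism has little direct support, and gels cannot resolve it, so we will claim it only after terminal sequencing or mass spectrometry.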